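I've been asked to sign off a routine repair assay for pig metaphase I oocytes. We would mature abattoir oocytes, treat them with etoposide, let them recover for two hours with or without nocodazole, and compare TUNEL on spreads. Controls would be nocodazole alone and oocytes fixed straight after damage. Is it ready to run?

I notice that the treatment could reshape the very thing we label. Whenever sites get covered, dimness can be mistaken for absence. Amyloid fibrils grown with an amphipol polymer barely light up their reporting dye, possibly because the polymer coats them.

If our chromatin shuts out the TUNEL enzyme, I'd credit nocodazole with improving repair.

In mouse oocytes, damage plus recovery without microtubules disorganises bivalents, and TUNEL can fall below repairing controls while damage persists, probably from under-detection. Both conditions are required, so our two controls could pass regardless. For pig this is only a suspicion, but I'll test it before signing. I'll score bivalent shape and run comets on undamaged, freshly damaged and recovered oocytes, with and without drug. Low TUNEL alongside persistent tails and disorganised bivalents would mean we must measure repair by comet.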